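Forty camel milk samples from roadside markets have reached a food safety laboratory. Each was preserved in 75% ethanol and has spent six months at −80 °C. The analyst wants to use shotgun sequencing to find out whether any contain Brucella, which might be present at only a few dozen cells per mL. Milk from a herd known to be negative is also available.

**1. Should the analyst extract all the DNA or remove camel DNA first?**

She should remove it first, because host reads typically exceed 95% and can bury so rare a target. Although ethanol might seem to leave bacterial DNA open to the depletion nuclease, Brucella can remain detectable at this concentration.

**2. How is each sample processed?**

She pellets 4 mL of thawed, mixed sample at 16,000 × g, removes the supernatant thoroughly and resuspends in 200 µL of PBS. HostZERO depletion comes next, followed by 3 minutes of bead beating at 50 Hz in a precooled mill. Extracts under 2 ng/µL enter TruSeq Nano preparation at a fixed 50 µL. Kraken2 classifies the reads, and BLAST confirms the hits.

**3. Would more Pseudomonadaceae reads show that it worked?**

No, because kits can contribute that DNA, which is why each needs a sequenced blank. With evidence confined to one species and kit, she should spike negative milk before preservation and process splits both ways. Success means that depletion raises Brucella reads per million, clearly beyond the level in unspiked milk.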